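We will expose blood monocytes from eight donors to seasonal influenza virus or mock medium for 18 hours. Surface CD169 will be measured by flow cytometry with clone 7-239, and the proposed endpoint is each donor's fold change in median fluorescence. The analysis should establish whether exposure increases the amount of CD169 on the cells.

Influenza carries a neuraminidase, so exposed monocytes may lose sialic acid. On mouse lymphoid cells overexpressing human CD169, these sugars hinder 7-239, and removing them brightens its staining while clone 7D2 gains little. Monocytes could show that effect on top of real induction.

We will therefore stain every sample with 7D2 in its own tube and use it as our approximate measure of abundance. Binding of the lectin MAL-II will track sialylation.

Before revising any earlier conclusions, we will titrate both clones on CD169-positive monocytes treated with neuraminidase or buffer, confirming digestion by a fall in MAL-II. A much greater gain with 7-239 will justify dropping it from this comparison. Large gains with both will prompt surface biotinylation and immunoblotting.

If both clones respond strongly to the virus, the report can say that "staining increased with two clones, consistent with more surface CD169." Converting the 7-239 fold change into a fold increase in receptor would overstate the evidence. Our primary endpoint will be the paired change in 7D2 staining.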